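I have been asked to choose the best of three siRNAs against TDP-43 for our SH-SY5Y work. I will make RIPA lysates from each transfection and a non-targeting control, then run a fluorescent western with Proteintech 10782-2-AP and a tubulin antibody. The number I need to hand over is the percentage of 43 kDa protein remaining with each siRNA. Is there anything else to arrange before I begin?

Antibody choice would matter if I needed the faint endogenous 35 kDa fragment, which Abcam ab57105 detects in these lysates and 10782-2-AP does not reliably show. That evidence is limited and labs differ, so I would then compare both myself against a knockdown. But my readout is full-length protein, which either antibody detects. I will measure the unsaturated 43 kDa band, subtract local background, divide by tubulin and express it as a percentage of the non-targeting control. I am keeping 10782-2-AP and choosing the siRNA that leaves the least.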